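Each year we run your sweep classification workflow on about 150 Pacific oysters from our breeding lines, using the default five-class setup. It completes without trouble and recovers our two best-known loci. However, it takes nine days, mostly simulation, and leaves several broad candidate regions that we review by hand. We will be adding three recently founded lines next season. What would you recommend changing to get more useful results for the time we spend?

I'd stop simulating afresh each year. The workflow is working, and you can reuse the trained network while sample size, genotyping and line history remain similar. Check annually that diversity, allele frequencies and LD still fall within the simulated range. When you do need new simulations, run them as parallel jobs, starting with about 2,000 per class.

The broad regions are probably real, because small broodstocks and few generations leave long haplotypes. Finer windows are unlikely to narrow them much. To shorten the review, merge adjacent calls automatically and rank regions by score, recurrence across years and agreement between independent lines, keeping your two known loci as controls. Sum the hard and soft probabilities unless that distinction affects your breeding decisions.

I'd treat the three new lines differently, since founder effects mimic sweeps and selection has had little time to act. Compare each with its founders, testing allele frequency changes against drift simulated through the pedigree. Aim for 40 to 50 oysters per line, spread across families, and save tissue from every founder and parent now. If the founders are gone, use the source population.

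Your past annual samples allow the same test in the established lines, so try it there first. If rising alleles get only linked calls, the five-class network may be mistaking unfinished sweeps for the flanks of completed ones. This varies between setups, so check with simulated partial sweeps before adding partial hard and soft classes and their linked counterparts. If your main goal is choosing broodstock, trait records and genomic prediction would repay the effort better.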